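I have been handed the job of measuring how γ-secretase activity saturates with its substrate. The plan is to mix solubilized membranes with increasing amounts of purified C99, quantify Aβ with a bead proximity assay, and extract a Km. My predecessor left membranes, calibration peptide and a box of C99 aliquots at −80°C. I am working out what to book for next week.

I need the column and the reader on the same day, so that C99 goes straight from purification into reactions. Those aliquots might look fully active at saturation yet give erratic or stepped readings at the bottom of the curve, especially after a week's storage. Aggregation is the likely explanation, though unproven. My calibration peptide would show nothing wrong, so I will dilute my own low-substrate reactions in series. Each twofold dilution should halve the calculated Aβ. If no range behaves that way, I will purify again, because averaging cannot remove bias.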